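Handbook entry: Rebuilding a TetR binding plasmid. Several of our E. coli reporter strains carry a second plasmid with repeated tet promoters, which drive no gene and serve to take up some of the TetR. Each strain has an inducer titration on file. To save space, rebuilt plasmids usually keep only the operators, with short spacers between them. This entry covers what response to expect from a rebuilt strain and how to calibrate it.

1. Expect stronger sequestration at the same operator count. Bare operators capture TetR better than operators within promoters, possibly because even geneless promoters initiate transcription and disturb binding.
2. Extend the titration downward and include an uninduced culture, because less free TetR means a lower midpoint, more leak and less fold induction.
3. Build shorter arrays too, because preserving the filed response should take fewer sites.
4. Run the old plasmid and empty backbone alongside, and choose the length matching the old curve. The evidence is narrow, and no conversion factor is established.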